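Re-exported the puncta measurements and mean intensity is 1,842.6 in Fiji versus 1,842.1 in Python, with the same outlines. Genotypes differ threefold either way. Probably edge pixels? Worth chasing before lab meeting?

No, it isn't worth chasing. The gap is 0.5 in about 1,842, or 0.03%, and has no bearing on a threefold difference between genotypes. Edge pixels are a good bet, since Fiji and Python libraries can differ over which boundary pixels fall inside an outline. Use one pipeline for all the numbers, note which one, and go ahead with your slides.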